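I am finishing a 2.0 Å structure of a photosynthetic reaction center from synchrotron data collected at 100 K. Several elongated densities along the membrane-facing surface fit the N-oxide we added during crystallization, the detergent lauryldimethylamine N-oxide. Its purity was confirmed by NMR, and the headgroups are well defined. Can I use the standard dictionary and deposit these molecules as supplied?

Yes. Connectivity needs rechecking with quinoline N-oxides, where limited evidence suggests that oxygen can move from the aromatic nitrogen to a ring carbon during X-ray collection. Your detergent is an aliphatic amine oxide with no ring, so that rearrangement cannot occur.

Fit each molecule into difference density and refine with the standard restraints. Check residual peaks, B-factors, clashes and headgroup contacts as usual, and avoid overinterpreting disordered tails. Then deposit the molecules under the detergent's existing chemical definition. No comparison of isomers is needed.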